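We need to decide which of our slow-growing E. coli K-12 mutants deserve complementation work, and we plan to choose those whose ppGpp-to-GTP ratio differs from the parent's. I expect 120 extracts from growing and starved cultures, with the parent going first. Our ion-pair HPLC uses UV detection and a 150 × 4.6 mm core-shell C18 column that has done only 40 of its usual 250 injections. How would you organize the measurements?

Those 40 injections already put you in the range, roughly 30–50, where ppGpp can separate into overlapping sharp and flat components while GTP remains acceptable. Measuring only the sharp part would give later mutants falsely low ratios.

Your priority is removing the divalent metals that probably cause this, which water and solvents do poorly. Check that the column allows pH 8. Pass through 20 mL of 5% acetonitrile, then 20–30 mL of 50 mM EDTA at pH 8.0. Follow without delay with 30 mL of 5% acetonitrile, so EDTA cannot precipitate during your usual organic wash. After that wash, reload the ion-pair reagent until retention holds steady. Repeat every 20–25 injections, and intersperse parent samples among the mutants.

Track a ppGpp standard's area, width and symmetry every ten injections, ideally against a new-column trace. The schedule and volumes are suggestions based on narrow experience, so wash earlier if the shape slips. If EDTA brings no improvement, investigate column damage.

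Next, try extracts spiked at the levels you anticipate. Clean C18 can still miss basal ppGpp, place induced ppGpp on a raised baseline and show no pppGpp. In that case, retain it for GTP and move those two to a 5 µm, 150 × 4.6 mm strong anion-exchange column. Run 0.36 M ammonium phosphate, pH 3.4, with 2.5% acetonitrile isocratically at 1.5 mL/min, reading at 252 nm. Retention shortens with use, so confirm identity by spiking every 10–20 runs.

Collect about five OD600 units for basal measurements, filtering rapidly into cold acetic acid because centrifugation disturbs the pools. Spike matched frozen samples before extraction and calculate recovery as (spiked area − unspiked area) / pure standard area. Divide each nucleotide by its own recovery before forming ratios, since you may lose about half the ppGpp and the losses need not cancel.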